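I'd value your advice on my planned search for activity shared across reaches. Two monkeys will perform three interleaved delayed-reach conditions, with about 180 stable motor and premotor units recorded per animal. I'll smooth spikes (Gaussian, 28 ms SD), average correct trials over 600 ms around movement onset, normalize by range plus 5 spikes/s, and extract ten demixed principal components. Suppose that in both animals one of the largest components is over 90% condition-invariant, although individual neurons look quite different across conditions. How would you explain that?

Neurons can look very different while sharing a signal, because a weighted sum can cancel their tuning and keep what is common. But demixed PCA searches for exactly those weights, so I first want to know what it would find if nothing special were shared.

Smoothing with a 28 ms SD leaves roughly six to ten independent time points in 600 ms. Across three conditions, that is only about 20 to 30 independent values per unit, and the algorithm has 180 weights to choose. With varied responses, that is ample freedom to cancel the differences between conditions and produce three nearly identical traces. Exceeding 90% invariance is easy.

Would such a component also be large? Imagine that every unit had an unrelated, smooth, random response in each condition. The mean of three independent traces retains about a third of their variance, so about a third of the total would count as condition-invariant by construction. That share occupies only a few temporal patterns, while the remaining two thirds is spread over twice as many. The leading invariant component would therefore be about as large as the leading condition-specific ones. The second monkey doesn't settle it, since the same arithmetic applies. Nor would held-out trials, because reliable but unrelated responses would reproduce the same component.

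To distinguish a real shared signal, compare its variance with that from surrogate populations matched for smoothness and correlations between units, but with no extra similarity across conditions. Simply shuffling condition labels won't work, as it preserves the mean across conditions. Better still, add many varied reaches: with 24 independent conditions, the chance share falls to roughly 4%.

A shared signal may well exist, but the result you describe could arise just from fitting many units to three smooth conditions, and I wouldn't give it a biological interpretation on that evidence alone.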